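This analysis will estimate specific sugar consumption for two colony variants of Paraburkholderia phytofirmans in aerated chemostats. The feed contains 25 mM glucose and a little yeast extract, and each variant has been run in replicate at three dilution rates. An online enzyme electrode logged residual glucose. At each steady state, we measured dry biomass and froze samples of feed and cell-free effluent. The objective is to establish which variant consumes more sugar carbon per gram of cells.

Rates will be based on glucose and gluconate together. The electrode cannot distinguish glucose that was consumed from glucose that was oxidized and washed out as gluconate, so it could read almost zero while most of the sugar carbon leaves through the overflow. This possibility holds whether or not the genome has an annotated glucose dehydrogenase.

1. We will quantify glucose, gluconate and any 2-ketogluconate in feed and effluent by proton NMR with an internal standard, and sum them as S in mM.
2. Specific consumption will be q = 6 × D × (S in feed − S in effluent) / X, in mmol carbon/g/h, where D is the dilution rate per hour and X is dry biomass in g/L.
3. Variants will be compared on q against replicate variation, and biomass will be checked against carbon removed, allowing for yeast extract.

Conversion can differ severalfold between variants in batch culture, but its size in these chemostats is unknown, so every steady state will be assayed. Electrode readings alone will suffice only where oxidation products prove negligible.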